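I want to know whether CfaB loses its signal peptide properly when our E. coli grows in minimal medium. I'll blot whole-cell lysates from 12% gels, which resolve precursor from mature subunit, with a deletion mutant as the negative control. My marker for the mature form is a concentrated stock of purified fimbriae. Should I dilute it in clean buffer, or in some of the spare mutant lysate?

Resolution would be most people's concern, but your gels already separate the two forms. Consider instead that you will be reading a small displacement as a change in the molecule. That inference holds only if nothing else displaces it, and the other ingredients of a sample can alter how fast it moves.

For CfaB, the direction is unfortunate. Lysate slows the mature subunit, placing it above the same protein in buffer, and an uncleaved precursor would also lie above. You could report a processing defect in cells that have none.

Use the mutant lysate, from your first run onward. Grow the mutant in the same minimal medium, match its cell equivalents to the test lane, and add the fimbriae before the sample buffer, aiming for similar band intensities. Keep neighbouring lanes of fimbriae alone and mutant alone, to show the shift and any background bands. A test band level with the spiked marker is running as mature CfaB should.

If the call is close, put fimbriae into the test lysate itself. One stronger band supports a lysate effect, whereas a persistent doublet suggests a real difference, such as incomplete processing.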